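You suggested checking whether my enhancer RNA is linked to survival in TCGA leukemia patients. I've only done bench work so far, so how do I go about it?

Start by finding out whether your enhancer RNA was measured in TCGA-LAML, the acute myeloid leukemia cohort. Standard tables only include annotated genes, and the libraries were poly(A)-selected, so many enhancer RNAs are missed. Look up your hg38 coordinates in the UCSC Genome Browser and see whether a GENCODE gene matches your transcript.

If one does, you can take a first look without coding. In UCSC Xena, choose the GDC TCGA leukemia cohort, add your gene's expression and select the Kaplan-Meier plot from the column menu. Expect roughly 130 to 150 usable patients. Split at the median, because hunting for the best cutoff produces false positives.

If it isn't annotated, ask a bioinformatics colleague to extract the signal over your coordinates from recount3's public coverage files and normalize for library size. The data are unstranded, so an enhancer inside a gene is hard to separate from its host. If most patients have only a few reads or none, these data can't answer your question, and RT-qPCR on banked samples with follow-up is the better route. Include DNase treatment and no-RT controls.

For the proper test, download expression and overall survival, and match patients by the first 12 characters of their barcodes. Use log2(normalized expression + 1), remembering that Xena's values are usually logged already. With R's survival package, run coxph(Surv(time, status) ~ scale(expression), data = d), coding death as 1 and alive at last contact as 0. This Cox model gives a hazard ratio per standard deviation, where values above 1 mean higher expression goes with shorter survival. Report it with its confidence interval.

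Enhancer RNAs often sit around 1 transcript per million (TPM) or less, where the way reads were assigned to genes can change the result. If yours does, keep GDC as your primary source and also get Xena's separately processed Toil values, if they include it. Convert those from log2(TPM + 0.001) to log2(TPM + 1), then fit the same model to the same patients in each. Report their Spearman correlation and both hazard ratios, calling the result processing-sensitive if the conclusions differ.

Then add age and cytogenetic risk, available through cBioPortal, and repeat without the M3 (promyelocytic) cases, which do unusually well. Enhancer activity often tracks subtype, which could explain an apparent survival link. Because the cohort is small, a modest effect could be missed, and any hit needs replication, for example in Beat AML.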